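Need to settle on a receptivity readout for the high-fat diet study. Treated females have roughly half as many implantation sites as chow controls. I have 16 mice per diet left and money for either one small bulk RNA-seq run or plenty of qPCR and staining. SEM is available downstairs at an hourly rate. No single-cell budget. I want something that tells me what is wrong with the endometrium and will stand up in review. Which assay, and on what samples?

Use Ki67 staining backed by qPCR on uteri from the morning of day 4 (plug = day 1), with eight pregnant mice per diet. A receptive uterus has a quiet luminal epithelium and proliferating stroma, so score both blind, per mouse.

Flush one horn to confirm normal blastocyst numbers, then use it for Ihh, Areg, Hand2, Lif, Ltf and Muc1 qPCR. Fix the other for Ki67, PR and ERα. Measure serum progesterone and count corpora lutea, because reviewers will suspect the ovary.

Use the remaining mice for oil-induced decidualization after ovariectomy and hormone replacement, which tests uterine function independently of eggs and ovaries.

Skip SEM, since pinopodes are a disputed marker. Bank spare RNA, as sequencing becomes worthwhile if decidualization fails despite normal markers.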